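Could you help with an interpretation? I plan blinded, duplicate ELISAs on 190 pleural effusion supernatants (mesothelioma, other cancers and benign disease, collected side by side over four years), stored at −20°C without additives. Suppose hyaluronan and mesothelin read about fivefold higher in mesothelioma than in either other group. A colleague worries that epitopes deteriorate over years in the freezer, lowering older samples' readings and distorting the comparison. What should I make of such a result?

I'd first ask how much decay the colleague's explanation needs. To create a fivefold gap, both comparison groups would have to lose about 80% of their signal while the mesothelioma samples lost none. Yet the groups were collected side by side, so their storage ages should be similar, and a shared fractional loss cancels in the ratio.

Suppose, pessimistically, that signal fell by 20% a year and the mesothelioma samples were on average a year younger. That would produce only a 1.25-fold difference. I'd expect slower loss anyway, since soluble mesothelin is fairly robust when frozen, and hyaluronan is a stable polysaccharide, usually detected by a binding protein that tolerates some chain shortening.

I also wonder about saturation, because effusion hyaluronan can reach tens to hundreds of micrograms per millilitre, while kits typically work in nanograms per millilitre. But clipping the highest samples would shrink the gap, and diluting them into range deals with it.

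I'd therefore read the result as a real, roughly fivefold elevation of both markers in mesothelioma effusions, consistent with their biology. Storage might modestly lower absolute concentrations, but it would not plausibly explain this difference.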